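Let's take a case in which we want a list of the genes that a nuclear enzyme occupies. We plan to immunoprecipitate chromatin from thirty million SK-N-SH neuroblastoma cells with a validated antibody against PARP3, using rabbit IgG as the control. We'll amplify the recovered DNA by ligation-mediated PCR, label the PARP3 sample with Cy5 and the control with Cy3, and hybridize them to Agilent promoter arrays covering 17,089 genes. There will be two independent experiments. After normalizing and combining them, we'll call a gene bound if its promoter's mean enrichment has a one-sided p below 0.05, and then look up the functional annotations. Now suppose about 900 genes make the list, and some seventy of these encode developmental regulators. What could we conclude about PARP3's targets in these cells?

I'll follow the DNA. Crosslinking and precipitation recover some PARP3-associated fragments along with background chromatin, while transient contacts wash away. IgG recovers very little, so its amplified signal is noisy. Ligation-mediated PCR favours some lengths and compositions, and the array ignores everything outside its promoters. With PARP3 always in Cy5, residual dye bias can repeat in both experiments. These distortions could favour GC-rich promoters, common among developmental genes, though I can't size that here.

Then the ratios become p values, and this step I can size. Testing 17,089 genes at 0.05 gives about 854 calls if nothing is bound and the test is calibrated. Chance variation is roughly 30, so 900 is barely different. If the p values come from the spread across promoters, about 5% will pass almost by construction.

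Seventy developmental regulators make up about 8% of the list, plausibly their share of the whole array.

I therefore couldn't conclude that these genes are targets, that PARP3 prefers developmental genes, or that it binds nothing. I would apply false discovery rate control, require agreement across neighbouring probes and both experiments, and compare annotations against GC-matched array promoters. Any survivors need ChIP-qPCR on unamplified material, with PARP3-depleted cells as the control.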